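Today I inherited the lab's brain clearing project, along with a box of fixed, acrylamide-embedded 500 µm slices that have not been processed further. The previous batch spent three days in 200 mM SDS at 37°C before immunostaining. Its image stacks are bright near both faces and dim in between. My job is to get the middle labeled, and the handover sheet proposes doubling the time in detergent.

I should try less detergent time first. Three days is probably already damaging epitopes, since labeling in such slices reaches deepest after one or two. Doubling it could make them clearer but worse stained.

Not every lab finds this, so I will compare one, two and three days myself, using a 24-hour stain and fixed microscope settings. For each antibody, I will plot labeled intensity minus background through the slice and locate its half-maximum depth. I will adopt the duration that pushes that point furthest inward without sacrificing brightness.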